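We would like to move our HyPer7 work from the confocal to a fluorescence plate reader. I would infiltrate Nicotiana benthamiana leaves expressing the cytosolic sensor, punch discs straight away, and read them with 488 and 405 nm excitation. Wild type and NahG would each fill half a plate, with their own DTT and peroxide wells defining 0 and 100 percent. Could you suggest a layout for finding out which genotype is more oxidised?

Cytosolic HyPer7 ratios rise in DTT-treated NahG leaves, although they fall in wild type, and changing the detector will not alter that. Your NahG zero wells would read too high, making that genotype appear less oxidised than it is.

Put water-treated discs from several plants of both genotypes on every plate. Read matched 10 mM DTT discs three minutes after infiltration to record each group's direction of response, but keep them out of the scaling. Compare genotypes using F488/F405 divided by that plate's wild-type water mean.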